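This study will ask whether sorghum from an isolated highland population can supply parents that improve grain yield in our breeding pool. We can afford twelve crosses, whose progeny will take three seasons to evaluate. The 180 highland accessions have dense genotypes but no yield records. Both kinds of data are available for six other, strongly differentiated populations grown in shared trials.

Our verdict depends on ranking highland accessions well, since poorly chosen parents would understate the population's worth.

**Primary model.** We will remove trial and block effects while retaining genetic differences between populations. Parents will be chosen on predicted u from genomic BLUP, y = μ + u + e, where u has covariance proportional to genomic relationships among all accessions. Only μ will be fixed.

**Rationale.** For a population outside training, fixed population labels tend to weaken the internal ranking, perhaps by absorbing useful allele-effect information. Fixed principal components do harm less often, but it can be severe.

**Validation.** Evidence across laboratories is inconsistent, so both alternatives will be tested here. Each recorded population will be excluded in turn, and its yields correlated with its predictions. We will report average and worst losses, changing models only for consistent improvement. Random cross-validation will not decide, because it masks these penalties.

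**Interpretation.** We will inspect relationships after removing the leading components' contribution. If highland accessions retain few training links, disappointing progeny may reflect unreliable parent selection.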